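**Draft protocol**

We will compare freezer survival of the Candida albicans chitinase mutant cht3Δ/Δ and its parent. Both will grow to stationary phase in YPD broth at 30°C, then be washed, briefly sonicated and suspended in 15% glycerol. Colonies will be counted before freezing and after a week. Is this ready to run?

**Comments**

Each colony is being equated with one cell. Units that act together get scored once, as probably happens when simultaneous transmitter packets at a fly synapse pass for one packet. This mutant clusters in YPD at 30°C and 37°C, even in stationary phase, and sonication may fail. One survivor lets a whole cluster form a colony, so survival could be overstated.

The defect hasn't been seen on nutrient-poor Winge agar at 30°C, so revise the growth step for both strains.

1. Grow on Winge agar at 30°C for 24 hours.
2. Restreak and grow for another 14 hours.
3. Harvest directly into PBS, without broth subculture.
4. Inspect a few hundred particles for similar cell numbers per particle, then add glycerol and freeze.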